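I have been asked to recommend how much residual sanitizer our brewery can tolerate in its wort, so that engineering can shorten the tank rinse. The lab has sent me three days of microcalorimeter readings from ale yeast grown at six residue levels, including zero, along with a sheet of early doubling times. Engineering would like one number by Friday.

These traces come from yeast working through a fixed supply of sugars in successive metabolic phases, each with its own sensitivity. The doubling times cover only the first, and even there a higher maximal rate could conceal poorer nutrient affinity. A limit based on them might let through enough residue to disturb late fermentation.

So I will integrate heat flow P to get cumulative heat H, plot P against H, and mark the phases by peaks and shoulders. Without resetting H, I will fit each to P = r0·H·(H0 − H)/(H0 − H + Hf), leaving out transitions and tails. That gives me maximal rate r0, exhaustion heat H0 and half-saturation constant Hf.

For each phase and dose, I need x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. My provisional limit is the highest dose up to which every phase stays within control scatter of (0.5, 0.5). I will say which phase sets it. The approach has little validation, so I want a pilot fermentation before anyone changes the rinse.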